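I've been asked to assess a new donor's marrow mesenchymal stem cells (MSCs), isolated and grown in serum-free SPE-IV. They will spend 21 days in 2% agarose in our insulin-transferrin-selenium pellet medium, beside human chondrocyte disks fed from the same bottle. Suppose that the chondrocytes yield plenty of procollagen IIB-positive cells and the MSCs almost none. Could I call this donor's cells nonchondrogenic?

A spoiled batch of medium is an unlikely explanation, since the same bottle would have sustained the chondrocytes. What bothers me is that the recipe's credentials come from another format and another cell type. Neither establishes that these cells can live on it once separated, and cells that die early never get to show what they could become.

Serum-free-expanded marrow MSCs can indeed die in agarose by day 10 in a medium that suits both pellets and embedded chondrocytes, possibly for want of contact and attachment. I could be rejecting a capable donor over a survival failure.

So I couldn't draw that conclusion. I'll keep 5% SPE-IV in the medium for the entire induction, which supports survival without preventing differentiation. As the evidence is slim, I'll also grow unsupplemented disks and compare live/dead staining around day 10, leaving the gels undigested. Only with survival confirmed will I judge the donor, by procollagen IIB among live cells at day 21.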